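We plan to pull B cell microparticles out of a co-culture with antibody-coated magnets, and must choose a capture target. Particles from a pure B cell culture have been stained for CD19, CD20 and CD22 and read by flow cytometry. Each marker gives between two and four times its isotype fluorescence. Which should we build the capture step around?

Ranking targets requires their specific signals. Measured fluorescence is A + N + S: autofluorescence, nonspecific sticking and specific binding. An isotype sticks differently, giving A + N′, so subtracting it leaves S + N − N′, which can be positive without antigen. Particle-free controls miss N altogether.

Equal amounts of identically processed particles from confirmed antigen-negative cells, stained with the same antibody, give approximately A + N. Therefore S ≈ test − negative. Calculate this for each antibody, and shortlist only targets whose S consistently exceeds the variation among negative preparations. Possibly none will qualify.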